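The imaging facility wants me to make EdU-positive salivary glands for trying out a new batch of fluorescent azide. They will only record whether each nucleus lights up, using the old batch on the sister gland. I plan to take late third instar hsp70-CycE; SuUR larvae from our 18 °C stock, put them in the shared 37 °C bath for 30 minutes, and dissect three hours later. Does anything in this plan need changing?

The thing to consider is whether the facility cares when each nucleus begins replicating. In this stock, a 37 °C shock brings gland nuclei into S phase at uneven times. That would hurt if I were trying to catch initiation or compare early banding patterns, and I would then use 30 minutes at 35 °C and dissect 70–90 minutes later.

But the readout here is simply lit or unlit. A nucleus that started an hour before its neighbor is just as useful for that, provided both take up EdU. Labeling becomes complete about two to three hours after a 37 °C pulse, so my collection time allows for the slow starters. The sister gland stained with the old azide will show that the label went in.

I have no reason to reset a shared bath for synchrony that the job doesn't need. I'll shock at 37 °C as planned, leave the larvae at room temperature, and dissect at three hours. Then I'll label in 4 µM EdU for 7–10 minutes, fix, and hand over the pairs.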